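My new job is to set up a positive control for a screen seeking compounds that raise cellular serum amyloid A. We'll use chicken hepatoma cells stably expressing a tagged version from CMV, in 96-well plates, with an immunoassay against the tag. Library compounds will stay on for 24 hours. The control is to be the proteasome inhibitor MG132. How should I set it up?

Endogenous protein might seem a problem, but it lacks the tag.

I am, however, relying on heavily perturbed cells to keep displaying my indicator, and indicators can disappear independently of the process they represent. Worms lacking two RNA regulators begin meiosis without showing its customary marker, though nobody knows why. My signal needs transgene message. If that dwindles, my positive control could read below vehicle, and I'd discard sound plates.

I mustn't just copy the library's schedule at a generous dose. Limited evidence shows that 50 µM for 24 hours can lower this mRNA, constitutive promoter or not, and protein severalfold in cells and medium. The mechanism is unresolved. I'll pilot 1–10 µM over the final 2–8 hours, measuring transcript, viability and polyubiquitin against vehicle. I'll adopt a condition only if signal rises reproducibly with mRNA and viability preserved.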